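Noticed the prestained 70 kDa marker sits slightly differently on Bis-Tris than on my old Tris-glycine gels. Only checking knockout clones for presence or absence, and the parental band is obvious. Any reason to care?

No, that's normal. The dyes on prestained markers affect how they migrate, and the effect varies with gel pH and running buffer, so the same band has a slightly different apparent size on Bis-Tris and Tris-glycine. With an obvious parental band on the same gel, your presence or absence calls are unaffected.

Carry on, keeping a parental lane and a loading control on each blot so that an empty lane means something. If you label sizes for a figure, use the ladder manufacturer's values for Bis-Tris with your buffer, since MES and MOPS differ too.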